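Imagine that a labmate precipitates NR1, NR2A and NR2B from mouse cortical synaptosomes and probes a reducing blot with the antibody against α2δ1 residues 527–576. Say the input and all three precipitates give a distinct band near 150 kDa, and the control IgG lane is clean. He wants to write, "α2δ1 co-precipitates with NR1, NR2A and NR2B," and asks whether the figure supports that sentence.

It does. This antibody misleads when an empty NR1 or NR2B lane is taken to mean that α2δ1 is absent, since it can miss protein that is there. A claim of that kind calls for the α2 N-terminal antibody.

His figure has a band above control IgG for every bait, and his sentence claims only presence, without ranking the subunits. Any α2δ1 that went undetected would leave all three positive findings intact. He needs no further blot and should keep the sentence as written.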